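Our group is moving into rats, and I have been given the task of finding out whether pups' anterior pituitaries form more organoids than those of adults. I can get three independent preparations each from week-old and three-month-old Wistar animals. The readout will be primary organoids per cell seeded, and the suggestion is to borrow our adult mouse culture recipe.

Organoid counts reflect both the cells and their medium. In C57BL/6 mice, complete adult medium lowers day-seven yield without detectably affecting adults, shrinking the age gap. For rats, that needs checking.

I will split every preparation between complete medium and supplemented base containing only RSPO1, EGF, SB202190 and cholera toxin, matching seeding and counting day and judging changes against preparation scatter. If either age loses yield, I will omit factors singly from complete medium and retest. If nothing clearly shifts, I will report both without excluding inhibition. If either gains and neither loses, reduced medium becomes my main comparison.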